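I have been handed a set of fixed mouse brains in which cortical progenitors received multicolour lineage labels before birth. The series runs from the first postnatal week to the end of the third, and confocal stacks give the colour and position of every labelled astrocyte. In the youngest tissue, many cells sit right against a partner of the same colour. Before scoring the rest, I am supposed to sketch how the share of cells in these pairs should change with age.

My first impulse is to draw a curve that falls with proliferation, reaching almost zero by P21. But that assumes every pair comes apart. The number present depends on both formation and separation, and these slow together. Early sisters disperse, while later ones move less and some apparently stay side by side. A falling curve would leave my last point severalfold too low, so I will draw a flat line near 20%.

To score it, I need sisters that share a rare colour combination, below 2% frequency, and lie within 600 µm. Those closer in three dimensions than my mean nuclear diameter, about 6 µm, count as doublets. For each mouse I will calculate 100 × cells in doublets / labelled astrocytes scored.

Division needs its own measurement, so I will reserve sections for Ki67. Separation needs extra pups given EdU 24 or 48 hours before fixation at P4 and P7, so I can compare sister spacing.

The evidence for 20% is limited, and the value depends on the cutoff. Scoring the oldest brains first will test my prediction fastest.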